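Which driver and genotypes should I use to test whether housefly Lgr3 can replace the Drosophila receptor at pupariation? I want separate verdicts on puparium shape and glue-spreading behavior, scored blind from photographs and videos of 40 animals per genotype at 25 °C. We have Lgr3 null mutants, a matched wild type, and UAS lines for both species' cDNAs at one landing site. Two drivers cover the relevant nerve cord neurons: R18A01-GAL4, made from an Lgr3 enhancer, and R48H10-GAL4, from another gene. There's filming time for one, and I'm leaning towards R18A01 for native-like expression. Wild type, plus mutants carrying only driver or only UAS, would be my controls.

The appeal of R18A01 is that an Lgr3 enhancer should put the receptor where it belongs. But GAL4 amplifies whatever an enhancer fragment does, so neither driver promises native levels, and both cover the relevant neurons. The shared landing site already removes position differences between the two cDNAs. I see only a modest gain from the enhancer's origin.

The usual rescue design works because the driver is a neutral delivery device, with no effect of its own on the phenotype. That is easiest to believe when its sequence has nothing to do with the pathway. R18A01 adds a copy of regulatory DNA from the very gene under study. It could compete for transcription factors that these neurons need, or disturb them through GAL4 expression. Reduced endogenous Lgr3 would be irrelevant in a null, but effects on other targets of those factors would remain. I can't establish that this happens, though it is a risk with little benefit to offset it.

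Would the controls reveal it? Mutants carrying only the driver should already fail at glue spreading, so an additional defect would be invisible. The wild type and UAS-only mutants carry no driver. Shape offers no assurance either, since a larva could contract into a normal puparium and still fail to perform the subsequent behavior. Both cDNAs might then restore shape while neither restores spreading. Failure of the Drosophila cDNA would warn me against blaming the housefly receptor, but the filming time would be spent and one of the two verdicts lost.

R48H10 might express in additional cells, which matters little when comparing two receptors in the same pattern. It could also have effects of its own, although it lacks that direct link to Lgr3 regulation.

I would use R48H10 and film wild type, driver-only mutants, both UAS-only mutants, and mutants expressing each cDNA. Beforehand, watch a dozen otherwise wild-type larvae carrying R48H10 pupariate under a dissecting microscope. If shape and spreading are normal, proceed. If not, switch to R18A01 only if it passes the same test.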